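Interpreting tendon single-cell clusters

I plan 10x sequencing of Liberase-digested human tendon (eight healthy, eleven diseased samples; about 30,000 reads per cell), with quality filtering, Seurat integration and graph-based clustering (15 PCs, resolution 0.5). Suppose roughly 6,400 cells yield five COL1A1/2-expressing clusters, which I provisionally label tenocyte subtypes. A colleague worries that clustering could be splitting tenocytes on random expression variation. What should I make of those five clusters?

The natural reading is that you have five transcriptionally distinct groups of collagen-producing tendon cells.

Your colleague is right that graph clustering can partition even featureless data. For noise to explain these groups, though, it would have to dominate your leading principal components. Random sampling fluctuations are largely independent between genes, while those components favour genes that vary together. With about 6,400 cells, reasonable depth and only 15 PCs, coordinated expression should dominate, and a resolution of 0.5 is modest. Noise may move borderline cells between neighbouring clusters, but it is unlikely to create groups with their own coherent marker sets.

As you annotate them, look for those markers recurring across donors and for the groups persisting at resolutions of about 0.3 to 0.8. That is more informative than marker p-values, which are inflated by testing the same data used for clustering.

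Treat the five clusters as probably real expression differences and keep your provisional labels, naming each by its markers. Five is a useful working description, although neighbouring groups may grade into each other.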